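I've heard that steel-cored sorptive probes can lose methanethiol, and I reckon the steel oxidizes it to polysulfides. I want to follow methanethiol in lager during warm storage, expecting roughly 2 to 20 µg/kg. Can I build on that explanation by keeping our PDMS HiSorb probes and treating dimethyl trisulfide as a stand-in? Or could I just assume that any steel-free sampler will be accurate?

Neither assumption is safe. These probes can miss hundreds of µg/kg in spiked mango purée, but oxidation on steel is only one possibility. The alternative that reaches about 5 µg/kg there, an SPME thin film with a glass-jacketed PDMS stir bar, also differs in shape, area and perhaps coating, so it may just collect and release the compounds differently. You need to measure the thiol directly.

Begin with your own lager, as the effect may not carry over to beer and reports from different labs are mixed. Set up triplicates for each sampler with nothing added, with 10 µg/kg methanethiol, and with 100 µg/kg. Spike no other sulfur compounds, and watch the polysulfides as well.

Clean one film and one bar per vial under nitrogen at 230 °C, allowing an hour at first and three hours between runs. Seal 3 g of beer and internal standard in a 20 mL vial with the devices hanging clear of the liquid. Give these vials and the probe vials 150 minutes at 40 °C.

Load film and bar into the same tube and desorb splitless at 50 mL/min. After 1.5 minutes at 30 °C, heat at 100 °C/min to 240 °C and stay there five minutes. Focus on Tenax TA at −10 °C, then release at 240 °C for five minutes, splitless, onto a 60 m wax column.

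Recovery without extra polysulfides would justify keeping your probes. No recovery on either sampler means examining the standard, the beer matrix, film coating, trap and desorption program.

Next, calibrate in lager between 5 and 100 µg/kg. Take 3σ/S for detection and 10σ/S for quantitation, σ being the standard deviation of your lowest standard's response and S the slope.

Make the film and bar your working choice, and verify readings below 5 µg/kg with equally low spikes before putting them on your storage curve.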